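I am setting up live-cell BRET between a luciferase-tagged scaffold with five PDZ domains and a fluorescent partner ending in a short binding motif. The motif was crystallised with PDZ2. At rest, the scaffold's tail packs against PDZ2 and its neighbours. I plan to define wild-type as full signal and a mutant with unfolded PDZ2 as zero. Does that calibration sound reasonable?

Binding-dependent BRET draws on every accessible site, so a closed wild-type scaffold can give a low signal. Unfolding PDZ2 may release the tail and expose other PDZ domains, putting your supposed zero above your supposed maximum.

Define background with a partner lacking its motif, and treat wild-type as just another sample. Measure both scaffolds against both partners at matched expression and acceptor-to-donor ratios. Because shape changes also alter energy transfer, test the individual domains for binding. A motif-dependent rise, with other domains binding alone, points to further sites without discrediting PDZ2.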